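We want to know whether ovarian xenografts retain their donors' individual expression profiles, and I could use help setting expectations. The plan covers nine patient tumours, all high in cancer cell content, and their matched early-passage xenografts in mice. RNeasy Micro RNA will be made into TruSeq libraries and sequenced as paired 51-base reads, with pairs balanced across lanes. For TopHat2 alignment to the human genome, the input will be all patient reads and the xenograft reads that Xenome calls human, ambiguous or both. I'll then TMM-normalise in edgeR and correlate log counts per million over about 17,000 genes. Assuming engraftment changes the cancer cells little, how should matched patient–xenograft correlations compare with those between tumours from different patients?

Let's start with what sets the correlation. Across 17,000 genes, log2 expression might have a variance of roughly 6. If different patients' tumours differ with a standard deviation of about 1.4 log2 units per gene, the variance of their differences is about 2, giving a correlation near 1 − 2/12, or 0.83. Matched pairs lose their advantage only if their own differences approach that value of 2.

Could filtering only the xenografts do that? Human and mouse coding sequences differ at roughly 15% of positions, or about fifteen bases per read pair, so most pairs are distinguishable. We also keep the ambiguous and both classes, where conserved human reads would land. Even if 200 genes were distorted fourfold by lost human or retained mouse reads, we would add only about 0.05, which is negligible.

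Stroma matters more. Human fibroblasts, vessels and immune cells are lost or replaced by mouse cells, whose reads we remove. At perhaps 85% cancer content, most genes shift by only about 0.2 log2 units, and TMM absorbs the common shift. Stroma-specific genes, however, can fall towards zero. If roughly 500 to 1,000 genes drop by three to four log2 units, we add about 0.3 to 0.9. Allowing another 0.3 for sampling and measurement gives 0.6 to 1.2. To erase the advantage, we would need nearly 2,000 genes dropping sixteenfold, which is more plausible in stroma-rich tumours than in these.

We should therefore expect matched pairs to correlate more strongly, roughly 0.90 to 0.95, against roughly 0.80 to 0.88 between patients, with some overlap possible for the least pure tumours. Most xenografts should match their own donor best. Comparing each xenograft with all nine patient tumours will show this most clearly, because every comparison then includes stromal loss. The main systematic difference should be lower immune and stromal expression in the xenografts.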